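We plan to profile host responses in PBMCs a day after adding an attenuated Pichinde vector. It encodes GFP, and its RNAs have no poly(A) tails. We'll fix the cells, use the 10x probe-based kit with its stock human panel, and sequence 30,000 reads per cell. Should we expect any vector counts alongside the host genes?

You are asking about a target outside an assay's design. Such targets can turn up when the chemistry copies whatever it manages to prime. That happens with the ordinary 5′ kit, where oligo-dT recovers Pichinde RNA from roughly a third of monocytes, possibly by priming internally. Adding vector genes to the reference then reveals it.

That route requires the sample's RNA to be copied into the library. Your kit instead sequences pairs of supplied probes that have been joined on their targets, and the human panel has none for Pichinde or GFP.

Expect no vector counts, whether or not cells are infected. Run the standard probe-set pipeline and compare host expression as planned, since extending the reference would recover nothing.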